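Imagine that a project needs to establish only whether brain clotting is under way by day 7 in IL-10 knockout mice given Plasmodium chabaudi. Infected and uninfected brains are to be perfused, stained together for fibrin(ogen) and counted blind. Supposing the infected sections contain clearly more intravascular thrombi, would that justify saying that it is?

Begin with what produces a count. A thrombus must form, remain through processing, lie in the plane of the cut and stain visibly. Background can contribute too, so the expected count is B + pN, where B is background, N is the number of thrombi caused by infection, and p is the fraction detected.

Controls processed alongside estimate B. Subtracting them leaves pN.

Trouble arises when that difference is near zero, because either N or p could be small. This matters on day 3 in these mice, when sections are unconvincing although live microscopy shows coagula in motion. Finding the first day of clotting therefore requires imaging in life.

Here, however, the difference is clearly positive, and pN can exceed zero only if N does. Any coagula that went uncounted would add to the clotting and could not reverse the inference. The claim is also limited to clotting by day 7, which holds however much earlier it began.

Accept the perfused sections as sufficient, and state that clotting has begun by day 7.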